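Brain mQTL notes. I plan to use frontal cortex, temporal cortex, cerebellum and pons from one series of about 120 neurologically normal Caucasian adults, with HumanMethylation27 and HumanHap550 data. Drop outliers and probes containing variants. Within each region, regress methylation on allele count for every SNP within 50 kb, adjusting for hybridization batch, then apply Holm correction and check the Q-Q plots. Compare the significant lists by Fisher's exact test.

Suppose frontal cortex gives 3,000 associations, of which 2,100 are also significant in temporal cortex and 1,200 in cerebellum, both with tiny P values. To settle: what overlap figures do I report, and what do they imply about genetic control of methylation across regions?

Each regression asks whether methylation tracks allele count, and Holm correction holds the chance of even one false positive per region to about 5%. With 120 donors, only strong effects pass, roughly those explaining a fifth or more of the variance at a CpG.

Could using the same donors manufacture the overlap? A chance alignment of genotype and methylation could recur across one person's tissues, but to explain 1,200 or 2,100 matches the lists would have to be full of chance hits, which Holm correction prevents. Shared donors can help borderline real effects pass together, raising the overlap somewhat relative to independent cohorts, but the associations being shared are still real.

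I will report that 70% (2,100/3,000) of frontal cortex associations are also significant in temporal cortex and 40% (1,200/3,000) in cerebellum. These are counts of SNP–CpG pairs in the same donors, and I will give the Fisher results, reverse percentages and pons figure alongside them. The percentages are more informative than the tiny P values. A pair that misses the threshold in a second region may still have an effect there, so I will not label the remainder frontal-specific.

Strong local genetic control of methylation is substantially shared across these regions, more so between the two cortical areas than between cortex and cerebellum, as fits the cerebellum's very different cell composition.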